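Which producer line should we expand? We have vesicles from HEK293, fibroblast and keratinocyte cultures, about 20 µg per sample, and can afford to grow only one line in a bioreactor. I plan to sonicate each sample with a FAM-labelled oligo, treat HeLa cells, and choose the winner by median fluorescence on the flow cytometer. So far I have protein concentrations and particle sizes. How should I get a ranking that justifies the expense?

Your ranking could end up reflecting which sample survived cleanup. With so little material, a single ultracentrifugation after loading can erase almost all the vesicle-bound fluorescence, making a good producer look useless. Unless you have confirmed recovery for each source, put the complete sonicated mixtures on the cells, using equal vesicle doses. Alongside them, run oligo alone at an identical final concentration, calculated as total input divided by well volume. Wash the cells, subtract that control's median from each sample's median, and rank the differences. If none exceeds replicate scatter, titrate the vesicle dose before choosing.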